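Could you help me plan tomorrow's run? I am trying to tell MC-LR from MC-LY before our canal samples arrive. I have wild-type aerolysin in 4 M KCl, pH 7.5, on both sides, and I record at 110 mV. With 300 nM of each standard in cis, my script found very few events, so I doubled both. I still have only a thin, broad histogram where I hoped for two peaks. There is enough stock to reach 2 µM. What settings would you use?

Go down in concentration, because your pore is probably occupied. Aerolysin traps these peptides readily and is slow to let go. An excess creates two-level blockades that often never end, which cuts your count and smears your peaks.

Check today's raw traces for those steps. Tomorrow, use a clean chamber with 50 nM MC-LR, then test MC-LY separately at 25 nM or less. Run both at 160 mV so that MC-LY clears sooner. The exact limits are uncertain, so dilute again if anything sticks, especially after mixing them. If events are clean but infrequent, extend the recording.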